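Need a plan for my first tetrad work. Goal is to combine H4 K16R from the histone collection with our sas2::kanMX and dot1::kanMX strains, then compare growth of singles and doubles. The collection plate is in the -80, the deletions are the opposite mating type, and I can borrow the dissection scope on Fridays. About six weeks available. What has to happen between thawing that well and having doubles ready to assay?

You need to check ploidy, mate, select diploids, sporulate, dissect and genotype, which takes about four weeks. First check the collection genotype. I'm assuming the integrated Boeke version, with the URA3-marked mutant at HHT2-HHF2 and natMX replacing HHT1-HHF1. Your deletion strains bring wild-type histone genes back in, so you must follow both loci, and they need to be ura3 for scoring.

1. In week one, scrape K16R and the collection's wild type onto YPD without thawing the wells, and streak both deletions. Check the collection strains' DNA content by flow cytometry beside known haploids and diploids, since a diploidized stock still mates but gives mostly dead spores. Mix each pair on YPD overnight at 30°C, then select diploids on G418 (200 µg/ml) plus clonNAT (100 µg/ml). Cross the collection's wild type too, for controls with matching histone dosage.

2. In week two, grow diploids in fresh YPD, wash, and aerate at 25°C in 1% potassium acetate with the required supplements. Allow five to seven days, as S288C sporulates slowly. Use that Friday to practice on someone's spare tetrads.

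3. In week three, digest with 0.5 mg/ml Zymolyase 100T in 1 M sorbitol for about ten minutes at 30°C, then dissect on dry, level YPD plates. Only one spore in eight carries all three markers, so aim for 20 to 30 tetrads per cross, spilling into the next Friday. Spores keep for weeks at 4°C.

4. In week four, replica plate onto G418, clonNAT, medium lacking uracil and mating testers, checking for 2:2 segregation. Doubles are Ura+ and resistant to both drugs, while K16R singles differ only in being G418 sensitive. The same classes from the control crosses give your deletion singles and wild type.

5. In week five, confirm deletions by PCR, sequence K16R and freeze three independent spores per genotype, matching mating type and auxotrophies where possible. That leaves week six for growth assays. Test all three, as disagreement can reveal a secondary mutation from the stock.

Keep tiny colonies, which may be your doubles. Since Sas2 acetylates K16, that double may simply resemble K16R. If dissection stalls, use random spores and confirm that they're haploid.

Without a cytometer, let your first dissection be the ploidy check. Death across all genotypes in only the K16R crosses suggests a diploidized stock. If it fails either check, integrate the K16R cassette into a fresh haploid and recross, allowing a few extra weeks.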